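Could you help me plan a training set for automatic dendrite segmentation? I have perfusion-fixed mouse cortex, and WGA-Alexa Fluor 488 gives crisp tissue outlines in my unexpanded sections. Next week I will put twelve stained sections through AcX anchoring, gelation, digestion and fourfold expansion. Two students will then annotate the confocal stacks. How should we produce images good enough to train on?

Annotating those gels could teach your model that missing stain means a missing boundary. WGA has few lysines for AcX to anchor, so even bright staining can largely wash out, and antibody retention is no guide.

Start with biotinylated WGA instead. Before gelation, bind acrylamide-modified streptavidin, which joins the polymer and records the pattern. Anchor, gel and digest, remove the protease, then apply a biotin-coupled fluorophore and expand. Labs report mixed outcomes, so compare one such gel with your direct stain and a no-WGA control before anyone annotates. Target major dendrites only.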